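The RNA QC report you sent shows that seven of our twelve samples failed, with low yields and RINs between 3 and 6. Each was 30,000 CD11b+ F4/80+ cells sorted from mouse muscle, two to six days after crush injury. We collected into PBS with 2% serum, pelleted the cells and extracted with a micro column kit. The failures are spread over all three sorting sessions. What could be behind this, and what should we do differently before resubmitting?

The likeliest cause is the handling between sorting and lysis. Digested, sorted cells deteriorate while waiting in PBS, and a pellet of 30,000 is easily lost. Failures across all three sessions fit a routine step like this.

1. Sort directly into lysis buffer. Use 750 µl TRIzol LS and bring the sample volume to 250 µl, or use your kit's buffer with reducing agent. Measure the sorted volume first, since 30,000 drops from a 100 µm nozzle can approach 100 µl or more, and scale the buffer and ethanol accordingly. Mix and freeze on dry ice immediately.
2. Limit damage before sorting, the next most likely cause. Keep digestion short, hold cells on ice, stagger preparations and use a viability dye.
3. Exclude Siglec-F positive cells. Eosinophils enter injured muscle, fall within your gate and are rich in RNases.
4. Use on-column DNase and elute in about 14 µl. RINs are unreliable near the assay's detection limit, so very dilute samples may look worse than they are.

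Compare the failures with your records: an association with waiting time suggests handling, while one with day after injury suggests dying cells or eosinophils.

Before resubmitting, test two or three pilot samples on a Pico chip, aiming for RIN 7 or above. If the originals are irreplaceable, a low-input, random-primed library method may rescue them, provided all twelve are prepared alike.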